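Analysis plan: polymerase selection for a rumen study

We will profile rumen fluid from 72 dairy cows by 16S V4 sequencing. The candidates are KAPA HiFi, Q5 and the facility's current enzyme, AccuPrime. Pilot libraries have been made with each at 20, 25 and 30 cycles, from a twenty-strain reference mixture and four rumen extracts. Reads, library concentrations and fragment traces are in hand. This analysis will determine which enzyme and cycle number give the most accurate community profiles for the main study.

The primary outcome will be measured chimera formation in the reference mixture. We will not rank enzymes by advertised fidelity or raw mismatches. Denoising removes most base errors, whereas chimeras arise separately, through incomplete products priming on related templates, and many evade detection.

Before any chimera filtering, reads will be aligned to the references and to all their possible two-parent chimeras. Reads at least three bases nearer to a chimera than to any reference will be flagged. For each condition we will report 100 × flagged reads / total reads.

Secondary outcomes will be base error in unflagged reads before and after denoising, the fraction of flagged reads found by our routine caller, and usable yield. We will inspect traces for primer dimers, particularly with KAPA HiFi. Percentages removed from rumen samples will be supporting evidence only, because low removal can mean poor detection.

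Among conditions with sufficient product and comparable denoised error, we will select the least chimeric enzyme at its lowest workable cycle number. Its results will become our quality baseline, although rates in rumen samples may differ.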